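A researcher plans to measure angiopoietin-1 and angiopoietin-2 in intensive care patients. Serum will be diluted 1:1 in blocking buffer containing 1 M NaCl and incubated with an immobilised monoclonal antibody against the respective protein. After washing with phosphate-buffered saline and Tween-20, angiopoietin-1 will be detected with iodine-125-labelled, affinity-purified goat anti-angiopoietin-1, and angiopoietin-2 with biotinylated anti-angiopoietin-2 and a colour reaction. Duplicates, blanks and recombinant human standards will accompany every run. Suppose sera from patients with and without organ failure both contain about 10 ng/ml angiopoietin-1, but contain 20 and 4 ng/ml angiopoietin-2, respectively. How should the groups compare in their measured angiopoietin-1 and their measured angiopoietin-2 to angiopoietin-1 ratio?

Let's imagine that we get the wrong ratio despite tight duplicates, clean blanks and good standard curves. What could those controls miss? Each standard contains only one angiopoietin, whereas serum contains both, and the two proteins are related. If angiopoietin-2 registered in the angiopoietin-1 assay, the organ failure group would appear to have more angiopoietin-1, and its ratio would be compressed.

Now we size that up. The groups differ by 16 ng/ml of angiopoietin-2, so a false difference of even 1 ng/ml in angiopoietin-1 requires about 6% cross-reactivity through the whole sandwich. The wrong protein must be captured by the monoclonal, survive washing and then bind the detecting antibody. The goat polyclonal might recognise some shared epitopes, but it cannot label protein that was never captured. With about 60% sequence identity, there is ample scope for selective monoclonals. At an illustrative 1% cross-reactivity, we would read 10.2 versus 10.04 ng/ml. The same leakage in the other assay would add just 0.1 ng/ml to each angiopoietin-2 result. Neither changes the comparison.

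We can also work back to the serum matrix, which recombinant standards may not reproduce. Binding partners such as soluble Tie2 could mask the proteins, or heterophilic antibodies could bridge the reagents. However, dilution, blocking and roughly 0.5 M added salt reduce weak interactions, and we would need a large, group-specific bias to erase a fivefold contrast. Nothing here suggests one. The different detection labels do not matter, since each assay is converted to concentration using its own curve.

We should therefore measure similar angiopoietin-1 in both groups, about 10 ng/ml after accounting for dilution. The angiopoietin-2 to angiopoietin-1 ratio should be about 2.0 with organ failure and 0.4 without, making it roughly five times as high in organ failure.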